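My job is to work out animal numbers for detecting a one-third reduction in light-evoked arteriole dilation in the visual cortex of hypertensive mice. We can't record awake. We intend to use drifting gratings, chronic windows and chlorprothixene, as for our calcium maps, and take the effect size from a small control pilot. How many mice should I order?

Any number assumes that the preparation lets the measured response happen. When a background drug squeezes that response towards the noise, a proportional deficit shrinks with it, and extra replicates buy little. If our sedative does this to vessels, I'd be chasing a third of almost nothing, with good maps reassuring me throughout.

In auditory cortex, chlorprothixene can leave barely any dilation alongside near-normal wide-field calcium. Other labs' findings are mixed, and I can only suspect it in visual cortex, so the order must wait for a check.

I'll pilot both groups on about 1% isoflurane with no chlorprothixene, which delays dilation without reducing it in auditory cortex, though visual cortex may differ. I'll keep clear of levels above roughly 1.5%, where responses reportedly fall. If controls, from a stable baseline, dilate distinctly more to gratings than to blank screens, I'll calculate numbers from that amplitude and the between-mouse variation.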